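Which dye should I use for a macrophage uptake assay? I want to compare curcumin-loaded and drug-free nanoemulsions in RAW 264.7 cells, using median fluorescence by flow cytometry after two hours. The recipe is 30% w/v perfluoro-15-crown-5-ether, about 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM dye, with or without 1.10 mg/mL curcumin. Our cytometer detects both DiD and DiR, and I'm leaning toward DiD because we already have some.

Use DiR, and confirm equal brightness before adding cells. In your recipe, DiD can be dimmer with curcumin despite the spectral gap, which could mimic reduced uptake. DiR holds comparable brightness, though support for this is sparse and entirely cell-free.

From one dye stock, make same-day duplicates of each emulsion and store them alike. Read them together, neat and serially diluted twofold in water to 1:16. If the loaded-to-drug-free ratio is 1 within batch scatter, go ahead with the cytometry.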